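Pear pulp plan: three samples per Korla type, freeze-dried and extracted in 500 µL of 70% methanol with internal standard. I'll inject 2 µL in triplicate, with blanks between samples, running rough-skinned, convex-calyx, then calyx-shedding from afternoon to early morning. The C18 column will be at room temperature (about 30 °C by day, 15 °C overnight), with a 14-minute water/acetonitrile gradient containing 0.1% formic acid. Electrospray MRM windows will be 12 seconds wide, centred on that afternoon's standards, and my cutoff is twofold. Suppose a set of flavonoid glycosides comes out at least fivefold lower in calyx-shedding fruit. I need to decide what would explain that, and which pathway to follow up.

The 12-second windows allow only six seconds of drift either way, on a column that will cool by about 15 °C. Could the peaks simply move out of view? Reversed-phase retention increases on cooling, and for flavonoid glycosides on a 14-minute gradient I would expect shifts of very roughly 10 to 40 seconds. That is enough to clip peaks or miss them entirely. Calyx-shedding samples run last and coldest, so they would take the largest loss, and related glycosides would fall together, mimicking a pathway effect. Triplicate injections and blanks would not protect against this, and one internal standard cannot correct for other peaks leaving their windows.

Retention drift is therefore the leading explanation for a fivefold drop, and I should not choose a pathway from it. I'll look for truncated peaks and compare the afternoon standards with an early-morning reinjection. Then I'll rerun the extracts with a column oven at 35 to 40 °C, windows of about 60 seconds, randomised order and regular pooled quality controls. Flavonoid synthesis and glycosylation merit follow-up only if the difference survives.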